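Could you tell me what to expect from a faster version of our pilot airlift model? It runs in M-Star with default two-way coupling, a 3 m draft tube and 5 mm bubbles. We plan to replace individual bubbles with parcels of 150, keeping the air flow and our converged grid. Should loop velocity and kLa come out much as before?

Resolution is the usual worry with a cheaper model, but you are keeping a converged grid. I'd look instead at the change in how your driving force is counted. Wherever a group is credited with less than the sum of its members' forces, whatever it propels slows down, even though no material is missing.

Your groups are parcels, and M-Star's default has been to scale their force by the square root of their size, so 150 bubbles push like twelve. Expect velocity to fall by roughly 60%. Meanwhile kLa may rise by about a tenth, because lingering bubbles add area, and you could easily take that near agreement as proof that the shortcut works.

Look up the third-law coupling exponent and, if it is 0.5, change it to 1. At pilot scale that brings the velocity back, with kLa slightly low, although industrial vessels can become unstable. Use parcels of 50 if you can, which should still run about five times faster than individual tracking. Then check mean velocity, holdup and kLa one by one against your original model.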